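To find where an RNA has been cut, you can attach an adapter to the new end and sequence it. The attachment needs a monophosphate. In Bacillus subtilis lacking RNase J1, hydroxyl ends escape capture until an unidentified activity trims them, so you place the cut two nucleotides too far along.

Now consider counting microglia in mixed rat brain cultures with the stain IB4. Round cells shine, while branched ones can fade into the background, so a treatment that rounds them up seems to multiply them. In each case, the target must be in a particular state before you can see it.

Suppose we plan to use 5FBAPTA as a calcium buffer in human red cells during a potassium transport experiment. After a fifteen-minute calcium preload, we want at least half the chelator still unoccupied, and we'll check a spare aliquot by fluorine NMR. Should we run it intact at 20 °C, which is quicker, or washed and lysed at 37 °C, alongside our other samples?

Occupancy is a fraction of a whole, and it goes wrong if one state drops out of the count. Our hydroxyl end, our branched cell, is a population of chelator whose signal spreads into the baseline at 20 °C.

You might guess that this population is divided like the visible one. No analogy can tell you, but it appears to be calcium complex bound to protein, probably hemoglobin, amounting to roughly half the visible complex. So a spectrum showing 45 parts bound and 55 free could conceal another 22 bound. You would pass cells that are really about 55% occupied.

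Take the second route. Wash in calcium-free saline to remove external calcium and leaked chelator, freeze and thaw, and collect relaxed spectra at 37 °C. Fit the peaks at 0, 5.8 and about 7.3 ppm, making sure that baseline correction spares the broad third one. Its size is poorly established, so measure it each time, and count it with the 5.8 ppm peak as occupied chelator.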